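When does passing a test prove little? A mutant protein can withstand heat normally in dilute buffer, yet prove unstable in a thick polymer solution resembling the cell interior. Crowding probably exposes the flaw by encouraging molecules to stick together.

Flatworms lacking their nerve-support cells avoid light almost normally when rested. After prolonged shaking under a lamp, they reach darkness late or never, while normal worms cope. Both defects look negligible until a second demand arrives.

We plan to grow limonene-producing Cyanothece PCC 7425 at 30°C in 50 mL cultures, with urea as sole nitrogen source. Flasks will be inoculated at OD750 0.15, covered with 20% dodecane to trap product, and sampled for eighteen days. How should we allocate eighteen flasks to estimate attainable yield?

The plan assumes that an additive is harmless, but tolerance in one setting can vanish in another.

| Factor | Looks harmless | Harm appears |
|---|---|---|
| Mutation | In buffer | With crowding |
| Cell loss | At rest | After shaking |
| Dodecane | On nitrate | In dilute urea cultures |

The solvent's mechanism is unknown, but eighteen identical flasks would all underestimate attainable yield.

On urea, immediate dodecane costs more product through lost growth than early trapping saves, so start with a 72-hour wait. Recheck tolerance whenever the medium changes: run immediate, delayed and no overlay in triplicate, on both 1 mM urea and 2 mM nitrate, repeating each dose about every four days. Divide growth by that of the matching overlay-free control, and choose the timing by total limonene per culture volume.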